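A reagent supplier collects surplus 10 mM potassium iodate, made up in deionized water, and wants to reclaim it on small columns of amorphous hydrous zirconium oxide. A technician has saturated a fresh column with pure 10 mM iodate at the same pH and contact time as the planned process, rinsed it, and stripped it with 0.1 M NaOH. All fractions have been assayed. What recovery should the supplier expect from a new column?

Begin with conservation of iodate. A fraction of volume ΔV enters at concentration C₀ and leaves at C, depositing (C₀ − C)ΔV. Summing to saturation and dividing by sorbent mass m gives the uptake, q = Σ(C₀ − C)ΔV/m.

Alkali releases the exchangeable iodate. Strip fractions of concentration Cₛ and volume ΔVₛ therefore return s = ΣCₛΔVₛ/m. The residue is r = q − s, and recovery is R = s/q = 1 − r/q.

Carrying R over to a process requires r/q to stay the same, yet both terms depend on loading conditions. Concentrated pure iodate leaves a residue that largely disappears with more dilute, sulfate-bearing feed, possibly because sulfate blocks the sites responsible. A pure-solution test would understate recovery from such water.

Here, however, the process feed is itself pure 10 mM iodate, at the tested pH and contact time. The supplier can use s/q directly as its first-cycle forecast. Any shortfall, typically a tenth to a fifth under these conditions, belongs in that forecast and can be confirmed by measuring iodine on the solid.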